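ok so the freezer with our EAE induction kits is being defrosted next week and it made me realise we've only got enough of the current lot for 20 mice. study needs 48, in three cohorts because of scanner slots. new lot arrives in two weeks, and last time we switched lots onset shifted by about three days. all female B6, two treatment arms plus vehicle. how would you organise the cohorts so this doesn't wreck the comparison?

If the scanner slots can move, I'd wait two weeks and run all 48 on the new lot, keeping the old kits for pilots. Check now that the delivery covers everyone from a single lot.

Otherwise, use the old lot for 18 mice in cohort one (six per arm) and the new lot for two cohorts of 15 (five per arm). That gives 16 per arm, and a lot shift affects all three arms equally. If slots cap you at 16, use 6, 5 and 5, rotating which arm gets the extra mouse. Randomise within cages, match age at induction, and score blind.

Include cohort as a blocking factor in the analysis, which also absorbs the lot effect, and plot the treatment differences by cohort to check that they agree.

The three-day shift matters most for timing. For therapeutic dosing, start each mouse at its own onset or a preset score. Scan by days since onset if bookings allow, or choose a point after the expected peak, when a few days matter less. Pertussis toxin potency is a common reason for lot shifts, so ask the supplier about dose adjustment, and pilot the new lot in about five mice if there's time.

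Before the defrost, move the kits to monitored storage at their labelled temperature and check that they'll still be in date.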